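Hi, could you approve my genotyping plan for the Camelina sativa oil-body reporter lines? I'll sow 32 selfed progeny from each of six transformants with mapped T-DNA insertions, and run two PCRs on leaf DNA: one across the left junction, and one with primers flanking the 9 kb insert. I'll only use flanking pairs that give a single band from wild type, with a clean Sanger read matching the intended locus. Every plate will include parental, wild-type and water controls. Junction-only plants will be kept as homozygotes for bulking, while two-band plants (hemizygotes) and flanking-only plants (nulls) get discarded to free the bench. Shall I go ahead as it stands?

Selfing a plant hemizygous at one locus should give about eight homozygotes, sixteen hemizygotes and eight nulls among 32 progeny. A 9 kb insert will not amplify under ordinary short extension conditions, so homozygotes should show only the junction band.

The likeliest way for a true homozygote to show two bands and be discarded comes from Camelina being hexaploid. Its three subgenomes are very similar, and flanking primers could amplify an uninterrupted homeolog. The question is whether validation on wild type tests for that. A clean read shows which template wins when the intended site is available. It does not show what amplifies when both copies are interrupted. A mismatched homeolog that lost the competition in wild type could then accumulate over a full run and give a band of the expected size, making homozygotes look hemizygous.

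The gap in the validation is certain, because every DNA control on the plate has an intact target. Whether any particular pair will misbehave is unknown, and there is no sound basis for putting a frequency on it. However, all siblings share the same primers, so one bad pair could send every homozygote in a line to the bin.

The plan should therefore change. Hold the two-band plants and sequence their own flanking products, reading bases that distinguish the subgenomes. Discard those that match the intended locus. Keep those showing only homeolog sequence as probable homozygotes, and confirm each one chosen for bulking by junction PCR on about 16 unselected selfed progeny. A homozygote gives no negatives, whereas a normal hemizygote gives at least one 99% of the time.

A family with on-target bands and no homozygotes points instead to an abnormal insertion. A lethal deletion or rearrangement would be only a guess at the cause, but another line would be the safer choice.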